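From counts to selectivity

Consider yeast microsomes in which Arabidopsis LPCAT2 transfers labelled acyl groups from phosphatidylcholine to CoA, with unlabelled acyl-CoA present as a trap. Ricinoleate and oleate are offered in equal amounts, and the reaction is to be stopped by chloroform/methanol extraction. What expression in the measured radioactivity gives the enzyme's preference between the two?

Simply dividing one acyl-CoA count by the other would make the preferred group, ricinoleate, look like the poorer substrate. To see why, let R be the amount of a group released, A the amount ending as acyl-CoA, and F the amount ending as free acid. Then R = A + F.

Writing f for the fraction found as acyl-CoA gives A = fR, so:

A(ricinoleate)/A(oleate) = [R(ricinoleate)/R(oleate)] × [f(ricinoleate)/f(oleate)].

The shortcut works only if the two fractions match. Here f is high for oleate but near zero for ricinoleate, which emerges almost entirely as free acid despite the trap. The last factor is small enough to overturn a severalfold preference.

Measuring R eliminates f, however the free acid arises. Obtain F by thin-layer chromatography and counting of the chloroform phase. Obtain A by washing the aqueous phase and protein with chloroform, then saponifying, acidifying, extracting, separating and counting. Subtract empty-vector values and use:

Selectivity = net (A + F) for ricinoleate / net (A + F) for oleate.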